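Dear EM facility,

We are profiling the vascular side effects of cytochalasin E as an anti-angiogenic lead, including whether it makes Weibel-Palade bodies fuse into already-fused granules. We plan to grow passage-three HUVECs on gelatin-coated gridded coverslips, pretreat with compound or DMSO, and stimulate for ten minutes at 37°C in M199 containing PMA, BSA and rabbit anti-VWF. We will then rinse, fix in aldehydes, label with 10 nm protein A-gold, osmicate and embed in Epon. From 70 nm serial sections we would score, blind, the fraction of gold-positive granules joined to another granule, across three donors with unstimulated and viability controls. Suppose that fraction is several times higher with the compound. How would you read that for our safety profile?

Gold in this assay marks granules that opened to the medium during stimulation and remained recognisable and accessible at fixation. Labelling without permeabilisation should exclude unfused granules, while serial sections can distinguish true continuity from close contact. Viability and unstimulated controls cover leakiness and background, but could the labelling change the process being counted? Antibody present during secretion can cross-link VWF at the pore, while cytochalasin E disables the actomyosin coat that helps expel it. Cells might cope with either hindrance alone, yet be unable to empty granules when given both. Plugged granules could then become targets for further fusion. Sharing the antibody between arms would not cancel this, because its effect would depend on the drug.

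A severalfold rise therefore risks being an artefact of the combination, and cannot yet be listed as a side effect. Cross compound and DMSO with the presence and absence of antibody during stimulation, and label external VWF after fixation without permeabilisation. The two antibody-free arms give the compound's own effect, and the safety profile should rest on those.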